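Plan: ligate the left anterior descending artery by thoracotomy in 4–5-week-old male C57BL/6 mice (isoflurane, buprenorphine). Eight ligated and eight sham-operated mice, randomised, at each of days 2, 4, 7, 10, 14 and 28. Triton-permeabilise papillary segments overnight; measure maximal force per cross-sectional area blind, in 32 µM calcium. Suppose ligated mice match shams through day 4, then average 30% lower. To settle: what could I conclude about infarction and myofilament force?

Let's ask what separates our groups besides the infarct. Thoracotomy, recovery and growth could all alter force, and these young mice will grow considerably in 28 days. But each ligated group has shams of the same age, given the same surgery and drugs. Those effects should cancel, and they would have to act almost exclusively on ligated mice to open a 30% gap.

The denominator cancels less automatically, because cross-sectional area includes collagen and dead tissue. Could we be sampling the infarct itself? Ligation can injure a papillary muscle, but substantial necrosis should already depress force on days 2 and 4, when our groups match. Later interstitial fibrosis would have to displace about 30% of the contractile area to explain everything. In surviving muscle, we would roughly expect several percentage points, so it could contribute but is unlikely to dominate. Staining adjacent segments would measure its share.

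What about calcium? Permeabilisation removes membrane excitation and calcium handling from the comparison, and 32 µM is essentially saturating, so an ordinary shift in sensitivity would barely affect our readings.

We can therefore conclude that infarction causes a delayed fall of about 30% in maximal calcium-activated force per area of papillary muscle, becoming detectable between days 4 and 7 and persisting to day 28. The likeliest reading is reduced force-generating capacity of the contractile apparatus. These measurements do not distinguish fewer myofibrils per area from weaker myofilaments, or tell us about calcium sensitivity.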